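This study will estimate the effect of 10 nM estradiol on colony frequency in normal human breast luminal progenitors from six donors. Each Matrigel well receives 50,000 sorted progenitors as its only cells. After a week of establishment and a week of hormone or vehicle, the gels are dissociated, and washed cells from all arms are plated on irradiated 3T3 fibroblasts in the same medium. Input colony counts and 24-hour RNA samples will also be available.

Fibroblasts can obscure estradiol's effect when they share the treatment gel and raise baseline progenitor frequency. Here they enter only at readout, so the standard paired analysis applies. We will calculate colonies per epithelial cell plated and report the geometric mean of donors' estradiol-to-vehicle ratios with its 95% confidence interval. Because findings vary across laboratories, we will verify that vehicle stays near input. Signaling will be judged jointly from PGR, GREB1, H19 and ESR1. PGR induction is expected, but flat PGR and TFF1 alone will not trigger exclusion.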